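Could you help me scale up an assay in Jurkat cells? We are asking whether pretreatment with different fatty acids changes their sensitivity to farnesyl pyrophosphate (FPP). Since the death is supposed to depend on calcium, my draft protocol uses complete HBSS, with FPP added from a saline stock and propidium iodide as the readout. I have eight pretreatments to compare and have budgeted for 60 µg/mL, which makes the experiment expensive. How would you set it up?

I would move calcium to the end. Your stock is calcium-free, but FPP can still precipitate once it enters complete HBSS. Saline with late calcium cuts the requirement roughly three- to sixfold relative to Tyrode's for P815 cells, though you will have to establish the Jurkat dose yourself.

1. After pretreatment, wash twice in calcium-free PBS.
2. Dispense 100,000 cells in 80 µL of 0.9% NaCl with 2.5 µg/mL propidium iodide, and measure starting fluorescence.
3. Add 20 µL of fivefold FPP, covering 6–30 µg/mL final in close steps.
4. Mix and leave every well for 10 minutes.
5. Trigger death by mixing in CaCl₂ to 2 mM. Read twice a minute for an hour and divide by the starting values.

Confirm that neither addition admits dye by itself, and examine the wells for particles. The benefit has not been pinned to order alone, so include calcium-first saline wells in your pilot. If you later want to model sensitivity in tissue, keep calcium in from the beginning.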